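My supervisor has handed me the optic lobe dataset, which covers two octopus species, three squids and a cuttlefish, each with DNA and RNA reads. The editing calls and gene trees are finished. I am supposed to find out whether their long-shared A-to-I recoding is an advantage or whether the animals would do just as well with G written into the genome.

My instinct is to set aside edits that restore ancestral residues. But what would that prove? A beneficial mixture also needs a tolerable G, so both explanations predict those edits. They stay in.

What distinguishes compensation is that G should eventually take over. Such a replacement hides past editing, so each tested descendant must stay out of my ancestral calls and conservation filters.

I'll take the recoding-to-synonymous ratio among sites edited below 5% and multiply it by the synonymous count above 10%. That caps the strong recoding sites preferring A, provided weak sites prefer A and stronger unwanted editing is purged no less efficiently. Under the null, the remainder prefer G. Multiplying the first group by the background nonsynonymous A-to-G rate and the second by the synonymous rate, then adding, gives my minimum expected replacements.

If null simulations rarely fall as low as my count, adaptation is supported collectively. Other groups' answers conflict for unknown reasons, so I need to see whether mine survives swapping species and, separately, redefining ancestral editing.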